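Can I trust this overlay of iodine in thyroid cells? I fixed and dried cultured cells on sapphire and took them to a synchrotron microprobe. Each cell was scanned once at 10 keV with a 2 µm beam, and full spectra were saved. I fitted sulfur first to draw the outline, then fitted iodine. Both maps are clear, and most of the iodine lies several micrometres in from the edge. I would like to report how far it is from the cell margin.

Throwing out this overlay as a shrinkage artefact would cost you a valid result. That worry belongs to experiments with two exposures. A dried cell can contract while its sulfur is mapped near 5 keV, so a label mapped afterwards at high energy seems to have moved inside the old boundary. In those experiments, you collect the label first and the outline last, because a substrate fiducial cannot undo deformation. Labs differ on whether they see the effect, so check with before-and-after photographs if you ever add such a scan.

Your cells each had one pass at 10 keV. At every pixel, sulfur and iodine came from the same spectrum, and the order in which you fitted them has no effect on the specimen. The cell had no opportunity to change between the two maps.

Go ahead and draw the sulfur boundary, overlay the iodine directly, and measure the distances. Quote the beam width, and describe the positions as projected, since the beam passes through the whole cell. You need no second scan.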